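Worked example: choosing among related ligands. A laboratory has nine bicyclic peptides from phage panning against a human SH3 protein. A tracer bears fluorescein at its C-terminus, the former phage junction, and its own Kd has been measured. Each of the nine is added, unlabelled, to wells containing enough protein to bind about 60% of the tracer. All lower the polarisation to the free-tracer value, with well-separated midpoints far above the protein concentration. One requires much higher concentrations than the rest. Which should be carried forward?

Carry forward the strongest competitors and set the weak one aside. Obtain each Ki by fitting the full competitive equilibrium, supplying the total protein and tracer concentrations and the tracer's measured Kd. The full model accounts for depletion, which the simple IC50 conversion neglects.

A weak result deserves more suspicion when the candidate itself carries a dye and has been tested in only that form. Fluorescein can greatly reduce affinity even at a terminus that tolerated fusion to phage. In that circumstance, the other label position or an unlabelled measurement is needed before the candidate is judged.

In this example, however, all nine candidates were added unlabelled. The only dye is on the shared tracer, and whatever it does to that molecule's affinity is already included in the tracer's Kd. It cannot account for one candidate competing so much worse than its relatives. Complete displacement shows that the assay reports on every candidate, and midpoints far above the protein concentration show that it can distinguish them. Making two conjugates of each peptide would add nothing to this ranking, which can be used as it stands.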